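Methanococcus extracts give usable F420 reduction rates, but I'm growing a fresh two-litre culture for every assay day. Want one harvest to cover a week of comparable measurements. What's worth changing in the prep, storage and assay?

I'd make one concentrated extract, freeze it in single-use anoxic aliquots, and thaw one each day. Use frozen material on day one too, so every measurement has the same history.

1. Harvest in mid to late exponential phase, using sealed bottles and keeping everything anoxic. Leave plasticware in the chamber for a couple of days beforehand.

2. Lyse in a small volume of anoxic 50 mM buffer near pH 7 with 2 mM DTT and DNase. Clarify, add glycerol to 10%, and aim for at least 5 to 10 mg protein per mL, since dilute extracts keep poorly.

3. Dispense a day's worth per butyl-stoppered vial, with several spares, then freeze quickly and store at −80°C. Ordinary microtubes admit oxygen.

4. Fix the assay temperature, pH, salt and F420 batch. Absorbance at 420 nm depends strongly on pH. If you're measuring the hydrogenase, preincubate under hydrogen for a fixed time, starting with 30 minutes, to reactivate it.

5. Run the same reference condition daily at two extract amounts, and spread replicates across days. Smaller cuvettes will stretch both extract and F420.

Try this with leftovers from your next prep, comparing fresh extract with aliquots thawed after one and seven days. A small, constant loss is fine. If activity keeps falling, freeze anoxic cell pellets instead and lyse one daily.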